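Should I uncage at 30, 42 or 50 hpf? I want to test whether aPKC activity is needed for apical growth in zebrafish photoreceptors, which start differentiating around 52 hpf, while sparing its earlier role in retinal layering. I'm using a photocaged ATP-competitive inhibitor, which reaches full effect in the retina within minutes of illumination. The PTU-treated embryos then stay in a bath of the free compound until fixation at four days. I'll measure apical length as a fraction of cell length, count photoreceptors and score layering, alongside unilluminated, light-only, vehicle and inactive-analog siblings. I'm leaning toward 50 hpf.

Illumination releases an inhibitor that acts within minutes, and the bath maintains inhibition until fixation. An earlier start therefore buys no useful loading time. What else would it do? At 30 hpf, it would inhibit aPKC in a proliferating neuroepithelium that depends on apical polarity. At 42 hpf, many cells are still dividing and finding their layers. Either could produce short photoreceptors as a consequence of a disorganized retina.

Does 50 hpf escape that entirely? Some photoreceptor precursors are still dividing, and the outer layers are not finished, so a residual risk remains. But waiting longer would miss the start of differentiation, and the planned counts and layering scores would reveal substantial disruption.

The light could also injure retinal cells, which the light-only siblings test. Leakage from the caged compound would show in the unilluminated group, while the vehicle and inactive analog cover solvent effects and much of the nonspecific chemistry. An ATP-competitive compound may inhibit other kinases, which limits how exclusively a phenotype can be assigned to aPKC, but that applies equally at all three times.

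What does PTU do besides keep the eye transparent? It can reduce eye size and interfere with thyroid signaling, which matters for photoreceptor development. However, the sibling controls share that exposure, so PTU alone would not explain a difference between groups.

The bath exposes the whole embryo, so general slowing of growth is possible. Expressing apical length as a fraction of cell length handles uniform shrinkage, though not every developmental delay, and the latest start gives the shortest systemic exposure. Because the free compound is added only after uncaging, it cannot reach back into the earlier period you want to spare.

None of these effects favors an earlier time or calls for another control group. Two hours is ample lead for an inhibitor that works in minutes. Uncage at 50 hpf and run the experiment as designed.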